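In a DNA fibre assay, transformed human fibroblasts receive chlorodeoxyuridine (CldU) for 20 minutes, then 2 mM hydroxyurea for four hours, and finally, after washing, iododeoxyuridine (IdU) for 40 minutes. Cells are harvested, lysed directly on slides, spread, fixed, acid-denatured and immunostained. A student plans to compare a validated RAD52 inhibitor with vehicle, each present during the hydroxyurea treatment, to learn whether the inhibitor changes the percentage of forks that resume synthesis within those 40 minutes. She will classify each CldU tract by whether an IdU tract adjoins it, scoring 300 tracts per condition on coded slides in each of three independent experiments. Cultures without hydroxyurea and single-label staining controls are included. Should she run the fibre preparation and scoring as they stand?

The quantity sought is the fraction of CldU tracts with adjoining IdU. The comparison is fair if both arms begin with equivalent labelled forks and those forks remain equally scorable.

Forks that terminate during the first pulse leave CldU-only tracts that resemble failed restart. However, the inhibitor is added after that pulse, so this background is shared. The inhibitor might also alter new origin firing, but new origins give IdU-only tracts, which are outside the denominator. An origin firing immediately beside a stalled fork can mimic restart, a resolution limit that matters for assigning mechanism but still reflects local resumption of synthesis.

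A more serious possibility is that the inhibitor erases the label being counted. RAD52 inhibition could increase nascent strand degradation during the arrest, and a fork that lost its whole CldU tract would drop out of the count in that arm. At roughly 1 to 1.5 kb per minute, a 20-minute pulse labels 20 to 30 kb. Pronounced degradation, on the order of 2 kb per hour, would remove about 8 kb in four hours. The remaining 12 to 22 kb spans about 5 to 8 µm on a spread and is readily visible. Complete loss should therefore be largely confined to the minority of forks that started late in the pulse. A shortened tract receives the same classification as a long one, and synthesis resuming from its resected end still places IdU beside CldU.

The second label could likewise be missed if treated forks moved slowly after release. Yet even at a quarter of normal speed, 40 minutes yields at least 10 kb, so slow forks should still be detected. Forks delayed beyond that window are properly scored as not having resumed within it.

Finally, the single-label controls test antibody cross-reaction, the cultures without hydroxyurea show that consecutive labelling works, and coding guards against scoring bias. Counting 300 tracts gives a sampling error of at most about three percentage points per sample, adequate for a substantial effect across three independent experiments.

None of these risks is expected to overturn the comparison. She should run the fibre preparation and scoring as they stand.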